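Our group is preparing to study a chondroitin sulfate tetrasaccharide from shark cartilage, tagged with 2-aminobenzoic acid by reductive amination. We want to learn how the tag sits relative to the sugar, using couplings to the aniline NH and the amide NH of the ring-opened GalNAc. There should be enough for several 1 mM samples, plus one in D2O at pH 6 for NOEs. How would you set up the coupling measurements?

Begin at pH 9.4 and 5 °C. Standard amide exchange rates would keep you near 6, yet for the hyaluronan tetrasaccharide with your tag, 9.4 is the best pH for restraints involving both linker NH protons. That optimum is unproven for a sulfated chain ending in GalNAc, so the plan includes a check.

1. Prepare 1 mM sugar in 95% H2O/5% D2O at pH 9.4. Keep it cold and omit buffer, because warmth and many buffers hasten NH exchange.
2. Record a 1D proton spectrum without water presaturation, which can weaken exchanging signals. Look for resolved splittings on both NH peaks, since a visible hump gives you no coupling.
3. Compare spectra taken in the same way at pH 6, 8 and 10. Stay at 9.4 unless another value resolves the pair better.
4. Overlay the nonexchangeable signals at your chosen pH on those at pH 6.

If the shifts agree, fit the couplings together with your D2O NOEs, allowing several conformers. If they differ, collect the NOEs at the pH you chose for the couplings.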